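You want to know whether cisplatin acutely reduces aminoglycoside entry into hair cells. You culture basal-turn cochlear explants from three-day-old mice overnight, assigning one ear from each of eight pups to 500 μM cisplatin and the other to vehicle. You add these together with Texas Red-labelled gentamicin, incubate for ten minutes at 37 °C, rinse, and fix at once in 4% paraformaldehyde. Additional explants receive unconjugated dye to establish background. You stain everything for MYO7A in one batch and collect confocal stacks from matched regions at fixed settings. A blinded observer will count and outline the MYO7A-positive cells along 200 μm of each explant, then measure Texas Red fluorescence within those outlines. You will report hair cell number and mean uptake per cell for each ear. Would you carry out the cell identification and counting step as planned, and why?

Mean uptake per cell is only meaningful if the cells I outline represent the same population in both ears. Cisplatin is ototoxic, and 500 μM is a high concentration. If it removed the cells that take up the most gentamicin, the survivors would give a low mean, and I would mistake selective loss for reduced entry. But cisplatin kills through platinum accumulation, DNA damage and stress signalling, which take hours to dismantle a cell. These explants are exposed for ten minutes and fixed at once, leaving no later interval in which injured cells could die and be extruded.

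Could a cell remain in place but lose enough MYO7A to be missed? The protein is abundant throughout the hair cell cytoplasm, and even a complete halt in its synthesis would barely change that pool in ten minutes. Cisplatin can bind proteins, but it is very unlikely to erase the antibody's target so quickly. The observer also needs only a recognisable outline, so a modest change in brightness would matter little, and staining in one batch keeps such differences small.

Some basal hair cells may be damaged by dissection or overnight culture. That happens before treatment, however, and has no reason to favour the cisplatin ear across eight pairs. Matching the regions deals with the gradient in uptake along the cochlea, while the reported counts will expose any badly damaged explant.

It also matters that the outlines come from MYO7A. A cell whose gentamicin entry is completely blocked will still be found and will contribute its low value, whereas selecting cells by Texas Red would discard exactly the ones showing the effect. Blinding protects the borderline calls.

I am confident that this step will sample comparable cells in the two groups, and I expect similar counts whether or not uptake falls. A second marker or a cell death assay would add work to address losses that have had no time to occur. I would identify and count the cells as planned.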